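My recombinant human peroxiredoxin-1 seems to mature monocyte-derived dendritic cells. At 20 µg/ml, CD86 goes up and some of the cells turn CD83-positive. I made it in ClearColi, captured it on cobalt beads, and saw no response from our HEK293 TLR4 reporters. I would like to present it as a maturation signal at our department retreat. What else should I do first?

Most people would wash the column longer and repeat the TLR4 test. However, bacterial stimulants, probably lipoproteins, can survive overnight washing and escape that assay. Instead, tumble your protein with washed polymyxin B resin, 200 µl per milligram, for 8 hours at room temperature. These conditions are provisional, so compare concentration-matched samples from before and after on THP-1 NF-κB reporters supplemented with CD14, TLR4 and MD2. Sensitivity to synthetic lipopeptide alone does not make a reporter adequate. Once 20 µg/ml reads like buffer, retest maturation beside an identically processed empty-vector preparation.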